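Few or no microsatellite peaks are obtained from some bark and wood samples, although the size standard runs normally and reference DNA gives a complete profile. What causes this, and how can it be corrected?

The likeliest cause is PCR inhibition by tannins, other phenolics and polysaccharides carried over from the tissue. Next is scarce or degraded DNA, especially in heartwood, outer bark and aged or heated timber. The normal size standard and reference profile largely clear the electrophoresis and reagents.

To distinguish them, amplify a few failed extracts neat, at 1:10 and at 1:50, and spike each neat extract with reference DNA in a separate reaction. Recovery on dilution, or suppression of the reference, indicates inhibition. If the spike amplifies but the sample alone doesn't, template is limiting. Selective loss of longer loci suggests degradation, although inhibitors can also cause it.

For inhibition, use the best dilution with about 0.4 µg/µL BSA and an inhibitor-tolerant polymerase. If necessary, re-extract with CTAB containing 2% PVP and a reducing agent, followed by a silica column.

For poor template, sample cambium or young sapwood, remove the surface and grind cold. Pool several 50 to 100 mg extractions into a small elution volume, add three to five cycles, and run loci singly, ideally with amplicons under 200 bp. Include extraction blanks and confirm weak genotypes in replicate PCRs, because allele dropout creates false homozygotes.

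If nuclear loci still fail, short chloroplast markers often work, though they indicate species or origin and won't identify individual trees.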